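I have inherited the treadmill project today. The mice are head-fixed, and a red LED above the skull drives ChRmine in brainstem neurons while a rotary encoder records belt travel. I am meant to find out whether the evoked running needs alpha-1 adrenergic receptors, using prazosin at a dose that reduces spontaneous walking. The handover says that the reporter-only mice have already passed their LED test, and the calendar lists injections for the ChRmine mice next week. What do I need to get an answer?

Suppose I follow the calendar and the mice still run when the LED comes on. I would want to call that prazosin-resistant, but I would have no idea what a mouse without ChRmine does under prazosin and that LED. The reporter mice passed their test undrugged. Bright red light can be visible to mice, and the drug could change how they react. Dark intervals won't tell me, since the reaction would only occur with the light on.

So the reporter mice go back on the calendar. That matters more than anything else here.

First, I will give every mouse prazosin and vehicle on separate days, counterbalanced, with a washout. Everyone gets the same off, on, off schedule and LED power, and I must even out their previous exposure.

Second, I will turn each encoder trace into Δ, the belt distance per minute during light minus that at baseline. I will stay in centimetres per minute, because a few steps from a nearly still mouse make an enormous percentage.

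Third, I will look at reporter Δ under prazosin against vehicle. Averaging those sessions together could bury exactly what I am checking.

Fourth, for each injection I will calculate S, mean ChRmine Δ minus mean reporter Δ, with its confidence interval. S(prazosin) − S(vehicle) tests attenuation, and I need pilot variability to size the groups for that interaction.

Finally, I will write "survives" only if S(prazosin) is reliably above zero. Two rising groups and a wide interval mean "unresolved". Without the drugged reporters, I could not exclude a nonspecific light response.

I will also shield the LED and consider prazosin sessions with it off, to catch drift. The evidence for this artefact is thin and comes from a different drug and rig, so I may find none. The reporter sessions will tell me.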